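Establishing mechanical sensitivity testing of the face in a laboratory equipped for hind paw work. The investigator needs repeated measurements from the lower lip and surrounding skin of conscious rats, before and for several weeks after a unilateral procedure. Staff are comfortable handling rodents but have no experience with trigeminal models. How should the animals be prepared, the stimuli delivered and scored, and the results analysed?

Rats investigate filaments near the face, so train them either to rest in a loose holder with the head free or to feed during testing. A small mesh cage suits animals that resist restraint, although the lower lip is harder to reach. Handle them for a week, then give five daily sessions of 10 to 15 minutes in the apparatus, introducing the approaching filament. For feeding, allow about 12 days to teach them to rear and eat a biscuit continuously from your fingers, which exposes the lip and chin. Test in the home cage after an ethically approved overnight fast, keeping fasting and rewards constant. Prefer the holder if the procedure or treatment affects eating.

Clip fur at least a day before testing, leaving the whiskers intact. Collect three baselines on separate days, then randomise to procedure and sham groups. Ten to twelve per group is a reasonable starting estimate, to be refined from pilot variability.

Test fixed sites on the lower lip and chin on both sides, keeping clear of the midline and any incision. One blinded tester should work at the same time each day, alternating the starting side. Approach slowly from below, avoid the whiskers, and bend the filament perpendicular to the skin for one to two seconds. In a holder, use about 0.04 to 15 g, extended to 26 g if pilot baselines are near the ceiling, and reward afterwards. Feeding rats often withdraw only above 15 g, so use 1.6 to 40 g and confirm the range at baseline.

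Apply ascending filaments five times each, 15 to 30 seconds apart, and take the lowest force giving three responses as threshold. Count brisk withdrawal, face wiping or attacking the filament, but not slow turning or sniffing, and repeat trials in which the rat moves before contact. The up-down method needs fewer stimuli and suits feeding rats (start at 8 g) or staff who already use it. Train scorers on shared videos, and record grams rather than handle codes. Test on days 3 and 7, then weekly, monitoring body weight. Nerve injury can cause numbness first, so record nonresponses at the cutoff explicitly.

Analyse log thresholds with a mixed model containing group, side, time and their interactions, with rat as a random effect. Make operated versus sham change from baseline the primary comparison, and use a censored model if many values reach the cutoff. Plot each side separately, because in feeding rats the uninjured side's threshold may rise after nerve injury, creating a gap that mimics hypersensitivity.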